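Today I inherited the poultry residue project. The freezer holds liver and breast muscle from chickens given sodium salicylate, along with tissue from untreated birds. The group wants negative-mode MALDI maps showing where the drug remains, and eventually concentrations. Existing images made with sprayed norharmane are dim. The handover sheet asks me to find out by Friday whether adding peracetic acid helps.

A quick answer could wrongly be "it doesn't help." If I tried 1, 10 and 100 mM, I would expect little effect followed by losses, and I would never see the gain near 5 mM. Merely doubling that amount can push signal below plain matrix. Crystals are probably part of the reason, since they are finest near the optimum and grow uneven beyond it. I need small steps and a microscope.

First, I will make 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM peracetic acid. If I change matrix strength, I will also cover additive in mM = 0.5 × matrix in mg/mL, although that scaling is untested.

Second, I will dry matching droplets of 1 mM salicylate on untreated liver and muscle, in triplicate. Glass would crystallize the matrix differently. Every slide gets 20 passes at 70 °C, 0.1 mL/min and 1000 mm/min, with tracks 2 mm apart.

Third, I will divide each mean droplet intensity at m/z 137.02 by its tissue's plain control. I will also see whether background at 154.97 and 248.96 weakens.

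Fourth, I will inspect the crystals on both tissues under polarized light. My choice must give fine, uniform coverage and an improvement larger than the replicate spread. Ties go to the lower level because overshooting costs so much.

Fifth, I will check dosed sections for delocalization, confirm fragmentation from 137.02 to 93.03, and make sure undosed tissue is blank. Extra 93.03 in ordinary spectra would make me suspect degradation.

Finally, for concentrations, I will spray deuterated salicylate with the matrix and calibrate the ratio separately for each tissue. I cannot use that ratio to pick the additive, because both signals rise together.

The recipe rests on one laboratory's experience, and the window's width is unknown. My own screen must establish it for chicken.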